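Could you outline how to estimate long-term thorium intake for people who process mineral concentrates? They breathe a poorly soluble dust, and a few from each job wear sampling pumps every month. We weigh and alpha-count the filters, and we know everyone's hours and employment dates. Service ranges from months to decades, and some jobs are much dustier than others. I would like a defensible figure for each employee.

Use air sampling for everyone, but test the highest exposures against thorium in urine or lungs. Job averages alone can be several times too low, and filters cannot reveal what one person retained.

Begin with the air figures.

1. Measure the dust's activity median aerodynamic diameter and use a sampler validated for it. Coarse dust can make seven-hole heads read twofold low or worse.
2. Correct for self-absorption. At L mg/cm², the percentage lost is about 30.3L − 4.90L² + 0.283L³.
3. Average each job arithmetically, reviewing any with a geometric standard deviation of 2.5 or more. Sample heavily exposed people repeatedly.
4. Calculate concentration × hours × breathing rate, choosing 1.2 m³/h for light work or 1.7 for heavy. At equilibrium, thorium-232 is one sixth of chain alpha activity.

Then run the independent check.

5. Choose long-serving staff, suspected abnormal intakes and anyone approaching 5–6 mSv yearly.
6. Establish detectability, measuring dietary background in unexposed controls. Several years at 1 Bq/day gives roughly 0.2 mBq/day in urine and 20 Bq in lungs. ICP-MS detects 0.002–0.01 mBq/day, whereas lung counting and exhaled thoron require about 10–30 Bq.
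7. Obtain several 24-hour urines each, plus lung measurements if feasible.
8. Model 1 Bq/day over each person's exposure with current ICRP biokinetics, assuming Type S, nose breathing and your particle size. Intake in Bq/day equals (measurement − background)/prediction.
9. Try other assumptions. Particle size and mouth breathing move intake two- to threefold but dose little. Threefold slower dissolution more than doubles urine-based dose, while barely affecting lung-based intake.
10. Compare matching periods. Where disagreement persists, examine sampling, grouping and respirators, then reassess that individual. Uncredited respirator use cannot explain higher bioassay.

Whether corrected sampling closes the gap is untested, so let your comparison decide and borrow no multiplier. At low doses, rely on corrected air results.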